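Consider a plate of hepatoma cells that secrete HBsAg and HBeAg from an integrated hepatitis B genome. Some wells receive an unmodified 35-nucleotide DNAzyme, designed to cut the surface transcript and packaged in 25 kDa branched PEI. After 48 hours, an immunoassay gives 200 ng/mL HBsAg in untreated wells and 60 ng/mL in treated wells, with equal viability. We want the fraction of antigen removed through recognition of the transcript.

Start with what produces each reading. Let U be the untreated signal, and let k be the fraction removed by targeting. If delivery were inert, the treated signal would be T = U(1 − k), giving k = 70%.

However, a complex of branched PEI and short DNA can itself reduce secreted HBsAg, whatever the sequence. Let f be the fraction remaining after that effect. If the two effects multiply,

T = U × f × (1 − k).

For 30-40 nucleotides, f can be around 0.4-0.5, with viability and HBeAg unchanged. That estimate rests on limited evidence, largely from one line, so f must be measured locally.

One equation cannot fix two unknowns. We need wells where k is zero and f is the same. Polymer alone, free DNA and PEI carrying plasmid all have f near one, so none qualifies. We need a non-targeting complex with the same length, strandedness, backbone, dose and PEI-to-DNA mass ratio. Length matters because the effect is dose-dependent around 20 nucleotides and absent around 10. This control gives

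C = U × f.

Dividing cancels both U and f, leaving

k = 1 − T/C.

Suppose C were 80 ng/mL. Then k would be 1 − 60/80, or 25%.

The procedure follows from these equations.

1. Titrate both complexes in parallel. Dilution may not bring f back to one, because it can be nearly flat with dose.
2. Compute k at each dose. Also report T/U and C/U, since multiplication is an assumption.
3. Repeat with another carrier, preferably one where C is close to U, and verify entry with fluorescent DNA. Real targeting should persist.
4. Measure the transcript, which cleavage should lower relative to the matched control.
5. Measure HBeAg, but divide by it only after showing that it is stable. A fall confined to HBsAg and to PEI implicates the complex.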